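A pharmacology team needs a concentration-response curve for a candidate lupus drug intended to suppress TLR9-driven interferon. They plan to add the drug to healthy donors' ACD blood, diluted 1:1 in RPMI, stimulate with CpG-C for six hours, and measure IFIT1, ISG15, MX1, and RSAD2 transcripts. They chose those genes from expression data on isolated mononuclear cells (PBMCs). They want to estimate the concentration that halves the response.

1. What could prevent that estimate?

There may be no interferon to inhibit. In this matrix, oligonucleotides like CpG-C and ORN-8L mainly induce IL-1/NF-κB genes, despite inducing interferon in PBMCs.

2. Could they substitute another agonist or readout?

Neither swap answers their question. The small molecules R837 and R848 induce interferon here through other receptors, and CpG-C's inflammation is not proven to require TLR9.

3. How should they obtain the curve?

They should use PBMCs or first demonstrate the response in blood. Since reports conflict, they should titrate CpG-C in both, using matched donors with R848 and IFN-α controls.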